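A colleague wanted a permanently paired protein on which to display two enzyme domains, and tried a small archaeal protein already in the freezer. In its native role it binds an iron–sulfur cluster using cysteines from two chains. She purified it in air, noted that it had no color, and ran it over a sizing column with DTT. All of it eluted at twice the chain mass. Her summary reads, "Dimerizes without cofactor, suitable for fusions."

The chromatography is fine, but it does not establish that the chains pair unaided. An invisible ion such as zinc may be occupying the cluster's place between them, and DTT cannot be relied on to dislodge it. Her fusions would then depend on an uncontrolled contaminant.

Three checks should precede the cloning. She should leave a sample overnight at room temperature in 100 mm dipicolinic acid with 25 mM MOPS at pH 7.0, then compare its elution with untreated protein at equal concentration. She should size a demonstrably folded mutant with alanines replacing the bridging cysteines. Finally, she should remove the chelator and rebuild the cluster anaerobically with iron, sulfide and DTT.

Monomers in the first two checks, followed by colored dimer from wild type alone, would mean that pairing requires an occupied site, and she should choose another module. Persistence through mutation and confirmed metal removal would support her choice. How often this artifact occurs is uncertain, and elemental analysis before and after treatment would show whether her sample carries metal.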